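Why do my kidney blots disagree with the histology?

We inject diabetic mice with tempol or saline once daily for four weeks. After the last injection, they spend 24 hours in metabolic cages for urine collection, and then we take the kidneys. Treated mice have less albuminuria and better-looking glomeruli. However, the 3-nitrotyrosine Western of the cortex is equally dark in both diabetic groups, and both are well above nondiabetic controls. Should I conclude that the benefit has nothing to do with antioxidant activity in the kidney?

Collect kidneys about 30 minutes after an injection before drawing that conclusion. Your urine collection puts a whole day between the last dose and the harvest, and tempol acts briefly.

Repeated dosing does not guarantee a lasting fall in this marker. In inflamed mouse skin, the signal dips within half an hour and recovers by the next day, although the pathology improves. One untested explanation is that nitrated proteins are removed quickly and replaced once the drug clears. Support for the pattern is limited even in skin, so you need to establish the timing in kidney yourself.

1. In a new cohort, finish urine collection a few days before the endpoint while continuing daily treatment. This keeps the terminal schedule from affecting the albumin data.
2. Divide both diabetic groups among an early harvest at 30 minutes, an intermediate one at perhaps 6 hours, and a pre-dose one at 24 hours. Retain your nondiabetic controls.
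3. Offset the final injections so that no mouse waits beyond its interval, alternating saline and tempol animals. Dissect the cortex and freeze it in liquid nitrogen straight away.
4. Lyse in 2% SDS buffer plus protease inhibitors, and run roughly 50 µg per sample. Measure all the signal in each lane relative to a loading control that you have confirmed is stable in diabetic kidney.
5. Make sure that diabetes again raises the signal, then test tempol against its time-matched saline group.

An early decrease that is gone at 24 hours would show transient suppression and explain your present blot. Put the sampling interval in the figure legend. If no time shows a decrease, you have better grounds to doubt that this dose lowers renal nitration. Running protein carbonyls on your old lysates would not settle the matter, because that marker can rise with disease without responding to tempol.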